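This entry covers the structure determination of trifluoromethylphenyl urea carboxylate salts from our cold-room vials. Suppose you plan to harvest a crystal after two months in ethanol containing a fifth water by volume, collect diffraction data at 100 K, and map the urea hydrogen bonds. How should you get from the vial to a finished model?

1. Save the liquor and wash a spare crystal. One salt of this class changes its aryl CF₃ into COOH over weeks in aqueous ethanol, and yours could too.
2. Run both, alongside the starting solid, by high-resolution negative electrospray. A new ion 23.998 Da lighter than the parent marks the change. Follow the crystal's result, since the liquor can differ.
3. If the crystal contains product, omit the group's terminal atoms and inspect the difference map. Going straight to split, restrained fluorines would disguise oxygens as disorder.
4. Try carboxyl where two peaks lie about 123° apart around a planar carbon. CF₃ instead gives three peaks about 106° apart, or a ring.
5. Recheck protonation and charge, as both affect the hydrogen bonds. Expect about 1.21 and 1.31 Å for an acid, or 1.25 Å twice for a carboxylate.
6. If you still need the parent, try growing fresh material quickly in dry solvent, and test whether that preserves CF₃.
7. Refine and report the compound that the crystal's mass and map support.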